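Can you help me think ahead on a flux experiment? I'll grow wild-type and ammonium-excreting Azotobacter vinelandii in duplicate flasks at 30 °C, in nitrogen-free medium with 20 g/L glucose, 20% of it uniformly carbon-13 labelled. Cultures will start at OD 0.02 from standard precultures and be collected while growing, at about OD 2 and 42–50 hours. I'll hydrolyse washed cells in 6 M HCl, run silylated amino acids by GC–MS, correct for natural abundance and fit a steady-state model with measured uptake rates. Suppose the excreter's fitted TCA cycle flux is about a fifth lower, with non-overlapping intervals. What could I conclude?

Growth from OD 0.02 to about 2 is a hundredfold increase, or between six and seven doublings. That determines how much unlabelled preculture protein remains to dilute your amino acid patterns, and it comes to only about 1% of the harvest. It would lower enrichment from roughly 20% to 19.8% and shift mass isotopomer fractions by a few tenths of a percentage point at most, comparable to ordinary GC–MS error. Both strains also carry about the same residue, since they start and finish at the same densities. Incomplete labelling is therefore no credible explanation for a flux difference of a fifth, and harvesting during growth suits the steady-state model.

Provided the fits are acceptable and the duplicates agree, you could conclude that the excreter runs about 20% less flux through the TCA cycle than the wild type under these nitrogen-fixing conditions. Report the flux both per gram of biomass per hour and relative to glucose uptake, so readers can see whether it reflects slower overall metabolism or a redistribution of carbon.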